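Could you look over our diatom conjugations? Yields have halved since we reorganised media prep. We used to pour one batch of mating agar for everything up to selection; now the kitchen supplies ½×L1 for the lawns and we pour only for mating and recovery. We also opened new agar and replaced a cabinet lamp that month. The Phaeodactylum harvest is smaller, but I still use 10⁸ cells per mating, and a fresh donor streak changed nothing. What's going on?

Most likely your lawns lost their LB. Mating agar normally contains 5% LB, so they used to get it by default, whereas the kitchen's ½×L1 presumably has none. Growing lawns with LB roughly doubles both the harvest and the exconjugants from an equal number of cells, so losing it fits both symptoms. The reason is uncertain, but the cells are probably in a different physiological state, and using 10⁸ of them won't correct for that. Confirm both recipes first.

I'd consider the causes in this order:

- The lawn medium is testable by growing one culture for four days on kitchen plates and on your own with and without 5% LB. If only LB restores the yield, go back to mating agar for lawns. If both of yours do, check the kitchen's salts, agar percentage and plate age.
- The new agar could affect growth or cell contact during mating. If all three sets stay low, compare it with the old lot or a borrowed one at 1%, and switch if that helps.
- The lamp could have changed the light or temperature. Measure both at plate level today, and adjust the shelf to match your old conditions.

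Run the comparison in triplicate with one donor culture, mixing up plate positions so that lighting can't mimic a medium effect. Judge it by colonies per mating, since a thicker lawn alone proves little. Until the counts are in, grow lawns on mating agar and double up important matings. A few resident bacteria are no reason to omit LB, but clean up a heavily contaminated culture first.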